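When mitochondrial sequences are used to date a range expansion, a model can pass its fit test while ignoring a whole peak in the mismatch distribution, the histogram of pairwise sequence differences. In strongly structured grey mouse lemur populations with two nonzero peaks, Arlequin's single spatial expansion model passes yet reproduces only one. Its time parameter, τ, follows whichever nonzero peak dominates at each sampling site, so sites give dates that differ severalfold. The model allows just one expansion peak, besides the expected peak at zero. Accepting τ because the fit passes therefore risks presenting part of the data as the whole history.

1. Overlay observed and fitted distributions for each polymorphic site (ten or more sequences is workable) and for the pooled region. Single sites are ragged and may show only one nonzero peak, while pooling shows both more clearly but adds between-site differences. Look for a nonzero peak that the pooled fit misses and that also occurs within sites.

2. If you find one, report both peaks and which one τ follows at each site. Do not average τ or read its spread as a sequence of colonization dates. One possible explanation is that sites share two successive expansions and retain different peaks by chance. Secondary contact between old lineages remains a rival, in which case the older peak would reflect their divergence.

3. Simulate successive expansions before interpreting τ. A workable way uses SPLATCHE, modified to fill one grid and then seed an empty one with 50 founders. Conditions that work are 50 × 50 demes (local populations), carrying capacity 50, migration rate 0.1 and growth rate 0.2. Take the times from your peaks, sample within single demes, and compare your data by eye with the mean and 95% envelope of 1,000 replicates. Inspect single replicates too, since they sometimes lose a peak. Because you chose the times, a match shows only that two expansions could produce the pattern.

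4. Date each observed peak provisionally as years = mode × g/(2μL), where mode is the peak's position, g is generation time in years, μ is the mutation rate per nucleotide per generation, and L is sequence length. Give ranges across sites and plausible rates.

How far this extends beyond one mitochondrial locus in one species isn't established. When the curves capture every recurring peak, using τ remains conventional, although a single peak does not guarantee a single expansion. By default, treat τ as roughly the position of the dominant nonzero peak, and do not call it the expansion date merely because the fit passes.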